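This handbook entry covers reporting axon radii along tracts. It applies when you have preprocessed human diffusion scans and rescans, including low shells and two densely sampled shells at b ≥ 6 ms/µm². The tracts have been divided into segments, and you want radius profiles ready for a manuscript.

Two dense high shells provide two radii that must coincide for purely axonal signal. Rescans alone miss stable bias.

1. Select coherent fibers, because crossings erase spherical variance.
2. Fit sixth-order harmonics with a Rician likelihood to limit noise bias. The order-zero and order-two norms, divided by unweighted signal, give spherical mean (SM) and variance (SV).
3. Average segments to SNR around 100 and simulate noise, which can imitate disagreement.
4. Fit standard-model parallel diffusivity D∥ at b ≤ 6, because SV needs it.
5. Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Use κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, pulse duration δ ≫ r²/D₀, and D₀ ≈ 2.5 µm²/ms.
6. Test paired offsets and compare Lin's concordance with its rescan value, your benchmark.
7. Vary both diffusivities plausibly and inspect dispersion to exclude simpler explanations.
8. If disagreement persists, publish both as effective MR radii. SV cancels somas, but glial processes may inflate both, typically SM more. Agreement never proves specificity.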